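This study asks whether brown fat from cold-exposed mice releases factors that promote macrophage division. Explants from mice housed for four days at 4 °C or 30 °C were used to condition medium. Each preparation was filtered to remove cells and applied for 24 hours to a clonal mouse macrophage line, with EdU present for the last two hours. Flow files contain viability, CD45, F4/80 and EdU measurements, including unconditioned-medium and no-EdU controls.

The standard analysis reports EdU in CD45+F4/80+ cells as macrophage proliferation, which can mislead in cold brown fat digests because cycling monocyte-derived dendritic cells share that gate. Here the measured cells are a clonal macrophage line, and the tissue supplies only filtered medium. No dendritic cells are present, so the standard analysis will be used.

We will gate live CD45+F4/80+ singlets and set one positivity threshold from the no-EdU control. The primary outcome will be EdU+ events divided by all gated events. Replicate wells will be averaged to give one value per donor mouse.

Cold and warm donors will be compared in a linear model that includes culture day, and the difference will be reported with a 95% confidence interval. Unconditioned medium will show baseline cycling, and viability will be reported alongside the outcome.

Higher labelling with medium from cold donors will be interpreted as greater macrophage proliferation in response to released factors. That conclusion will apply to this line in culture.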